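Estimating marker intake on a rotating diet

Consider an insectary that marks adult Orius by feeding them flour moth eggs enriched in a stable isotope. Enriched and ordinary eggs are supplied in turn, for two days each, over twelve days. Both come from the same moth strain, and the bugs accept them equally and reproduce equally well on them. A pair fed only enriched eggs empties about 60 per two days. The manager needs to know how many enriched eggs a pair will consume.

An estimate reduced to allow for bugs waiting out the marked periods would miss about two thirds of the true intake. Such waiting occurs when short spells of inferior prey fall between spells of much richer food. The predator apparently draws on its reserves, and eats far less of the inferior prey than an animal confined to it would.

In this insectary, both foods are moth eggs of equal value. The bugs have no better meal to wait for, and the baseline was itself measured on well-fed animals. Consumption can therefore be scaled by time in the usual way.

Multiply intake per period by the number of periods on the marked food. Three periods at 60 eggs give 180 enriched eggs per pair, compared with 360 under continuous marking, so the amount of isotope ingested is about half. Supply should exceed appetite: offering 90 per period requires 270 enriched eggs per pair. Counting emptied eggs at each change provides the normal check on the estimate.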